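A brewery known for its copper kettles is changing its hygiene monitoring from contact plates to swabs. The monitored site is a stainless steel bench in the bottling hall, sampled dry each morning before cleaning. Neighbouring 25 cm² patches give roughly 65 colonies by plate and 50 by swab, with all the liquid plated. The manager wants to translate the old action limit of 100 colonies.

Let N cells be present. A plate counts pN and a swab counts qsN, where p and q are collection efficiencies and s is the fraction surviving rubbing and elution. Their ratio is p/(qs).

On copper, injury probably makes s tiny, and the ratio can reach 100–1,000. This bench is stainless steel, so there is no copper injury and s should be near one. The ratio reduces to p/q, an ordinary collection difference.

The usual paired calibration therefore applies. The ratio is 65/50 = 1.3, and the swab limit is 100/1.3, or about 77 colonies.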